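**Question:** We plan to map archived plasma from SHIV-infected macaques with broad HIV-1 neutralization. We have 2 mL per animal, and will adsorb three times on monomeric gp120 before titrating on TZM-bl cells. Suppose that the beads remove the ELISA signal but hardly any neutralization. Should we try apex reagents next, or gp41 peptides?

**Best answer:** Before narrowing the search, notice that your bait is a stripped-down version of the real target. Interactions supported by neighbouring molecules fade when those neighbours are omitted. Lysosomal acid lipase, for example, needs negatively charged lipids for full activity, so an emulsion without them understates its contribution to fat breakdown in liver.

Your beads omit the rest of the Env trimer. In broad human plasma, up to roughly half of responses to the N332 glycan supersite can survive such adsorption, perhaps because they favour trimers or because the monomer's glycans differ. Both of your options would overlook them. Human findings are inconsistent between labs, and in macaques this is only a suspicion.

Keep N332 on the list, because poor depletion cannot remove it. Titrate every animal's unadsorbed plasma against an existing pseudovirus panel of single and double supersite glycan knockouts, with matched parents. Losses above twofold in at least four backgrounds would support N332 dependence despite the bead result. Run your apex and gp41 tests alongside that panel.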